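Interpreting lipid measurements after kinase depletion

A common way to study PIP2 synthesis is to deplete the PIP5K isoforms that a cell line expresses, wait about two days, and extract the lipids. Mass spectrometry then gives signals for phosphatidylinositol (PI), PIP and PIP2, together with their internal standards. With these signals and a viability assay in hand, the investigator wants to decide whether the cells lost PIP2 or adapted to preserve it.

Most investigators first divide by PI, because this cancels differences in cell input very precisely. It also assumes that PI per cell is constant, yet combined PIP5Kα/γ depletion can lower it without evident cell death. A 20% decline multiplies every ratio by 1.25, concealing an equal PIP2 loss and creating an apparent buildup of PIP.

Since the generality of this effect is unknown, examine each condition. Compare PI, divided only by its internal standard, between identically seeded cultures, and consult counts or protein to account for cell number. Retain the ratio when the confidence interval rules out any shift large enough to matter.

Failing that, normalize each lipid to its standard and to independent input. Such measures are often noisy. For a control coefficient of variation CV, resolving a fractional change d at 80% power requires roughly 16 × (CV/d)² replicates per group. When the data fall short, call the result undetermined and run a 30-minute inhibitor dose series, checking PI again. Compensation becomes a reasonable hypothesis only after abundance is shown to be preserved.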